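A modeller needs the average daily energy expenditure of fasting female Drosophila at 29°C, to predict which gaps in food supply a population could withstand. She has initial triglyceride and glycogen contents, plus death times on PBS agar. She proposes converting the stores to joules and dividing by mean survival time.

Let a fly start with energy E₀ and spend it at average rate r. At death, at time T, it retains E(T), so

r = [E₀ − E(T)]/T.

Using E₀/T assumes that nothing remains. But death comes at whichever limit arrives first:

T = min(time to exhaustion, time to failure from other causes).

On PBS agar the second limit can come days earlier. T then understates endurance, E₀/T overstates expenditure, and the model predicts death during survivable gaps.

She must therefore postpone that limit without feeding the flies. She should repeat the assay on 2% agar with the holidic diet's salts, trace metals and buffer, where survival at 29°C can reach about ten days at the upper end. Counting deaths twice daily gives T, and measuring triglyceride and glycogen near death estimates E(T). Sampling through at least day seven shows whether r changes.

Evidence is limited, and no general factor corrects PBS times. She should compare PBS and water agar directly, and include pH-matched mineral medium without acetic acid, which otherwise contributes about 10 kcal/L.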